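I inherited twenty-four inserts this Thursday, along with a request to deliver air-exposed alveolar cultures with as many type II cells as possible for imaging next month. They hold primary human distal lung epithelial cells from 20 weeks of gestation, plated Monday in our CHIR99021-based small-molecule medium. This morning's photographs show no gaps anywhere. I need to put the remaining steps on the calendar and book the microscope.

These fetal sheets are only three days old, so most of their type II cells have yet to appear. That population builds after confluence, and builds better under medium. Draining the tops today would leave me with fewer. I'll feed both chambers through day 14, then give them 7–14 days of air to mature junctions and surfactant production. That puts imaging on days 21–28. Since the timing is only thinly established, I'll count HTII-280+ cells against nuclei in submerged spares today and on days 7, 14, and 21.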